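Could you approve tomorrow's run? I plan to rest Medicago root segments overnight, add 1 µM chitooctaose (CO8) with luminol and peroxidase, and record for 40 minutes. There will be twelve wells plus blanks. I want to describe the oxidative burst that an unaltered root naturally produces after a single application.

Your dose will sit with active biological material, and such mixtures change as they stand. Sole sperm, for instance, deteriorates within minutes in undiluted semen, probably because stray urine activates it early.

Medicago chitinases can likewise remove about half the CO8 in 10 minutes. That misleads when the applied dose is used to infer cellular sensitivity, which is why such assays use 1 mM acetazolamide for 30 minutes beforehand and throughout exposure.

You, however, want the root's natural response, and digestion is part of it. Inhibiting it would change the very thing you are describing. Run the plan as written: record immediately, subtract the blanks, and report the burst as the response to 1 µM applied CO8.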